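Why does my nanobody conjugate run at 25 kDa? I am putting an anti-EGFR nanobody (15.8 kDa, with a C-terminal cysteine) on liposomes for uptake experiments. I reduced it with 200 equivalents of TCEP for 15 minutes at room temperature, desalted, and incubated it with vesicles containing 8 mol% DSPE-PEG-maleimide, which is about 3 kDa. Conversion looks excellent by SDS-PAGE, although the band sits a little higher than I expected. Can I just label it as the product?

Most people would blame PEG's odd migration and carry on. However, one lipid should put you near 18.8 kDa, and (25 − 15.8) / 3 comes to about three lipids. Your reduction can apparently open the internal disulfide despite its burial, which would supply exactly two more thiols.

You can test this. Shorten the TCEP step to 5 minutes, or do the 15 minutes on ice, and spin desalt straight away. Also prepare vesicles with 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. Cross the old and new reductions with both formulations at your usual loading, quench with 100-fold cysteine over maleimide, and run everything undialyzed next to free nanobody.

A singly modified protein that merely migrates oddly should stay put when reduction gets milder. If your band gives way to one near 19 kDa, over-reduction is the likely cause. Keep whichever condition gives mostly that lighter band and little free protein.

The evidence for these settings is limited to gels of one nanobody, and extra anchors have not been shown to harm binding. Check yours on EGFR-positive and EGFR-negative cells, including competition with free nanobody.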